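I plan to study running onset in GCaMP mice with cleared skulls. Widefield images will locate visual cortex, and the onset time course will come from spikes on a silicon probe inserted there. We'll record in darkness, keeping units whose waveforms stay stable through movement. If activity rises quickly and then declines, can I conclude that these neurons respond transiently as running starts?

Most people would worry about jolts shifting the probe, but your waveform criterion addresses that.

The time course you describe also recalls a problem with optical readings, where other substances alter the light attributed to a target. Bacterial spores almost devoid of dipicolinic acid, for instance, can seem full of it because something else absorbs the same ultraviolet wavelength. Through cleared mouse skull, running can likewise yield a fast rise and slow decline in plain GFP fluorescence, probably from changing blood absorption, and 405 nm correction may miss it.

That requires the time course to be carried by light. Yours is electrical, and the images only choose the site. So yes, provided the pattern holds across animals. Align spikes to onset, compare early and late rates with rest, and report a transient increase in the recorded neurons' firing.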